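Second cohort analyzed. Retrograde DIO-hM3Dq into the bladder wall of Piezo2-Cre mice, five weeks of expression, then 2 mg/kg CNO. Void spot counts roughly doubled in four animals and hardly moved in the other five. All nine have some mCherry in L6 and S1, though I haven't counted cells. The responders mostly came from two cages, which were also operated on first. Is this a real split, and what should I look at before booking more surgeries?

My best bet is a real difference in how many neurons were transduced, caused by something that drifted during surgery. Nine mice can look split by chance, though, and cage is confounded with surgical order, so I would hold off booking until you have cell counts.

Seeing some mCherry doesn't establish adequate coverage. Later animals may have received virus that had warmed or been refrozen, or lost more through a blunted needle, backflow or injection into the lumen. Count labeled neurons blind in both L6 and S1 pairs, as a fraction of all neurons, and plot that against change in voiding and surgery order. Check the log for aliquot, day and surgeon. If responders have more label, use fresh aliquots on ice, a fresh glass pipette and three or four injections of about 1 µL each. Add Fast Green to confirm a bleb in the wall, and wait 30 to 60 seconds before withdrawing.

Next comes a cage effect. Check whether the responder cages were male and the rest female. Activating Piezo2 afferents can sensitize the colon in males with little effect in females, though the bladder may differ, so well-labeled female nonresponders would not by themselves justify more CNO. Sex and male dominance also strongly affect spotting, and doubling a low count can be noise. Compare raw baselines, total urine area and spot sizes, since more small voids at a similar total volume would support increased frequency. Also check whether those cages shared a testing day or CNO preparation, because uneven dosing is the third candidate.

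If any mice are still alive, run CNO and saline twice each in counterbalanced order, at least 48 hours apart, with fresh drug and a fixed time of day. The same responders each time would indicate a stable difference, while switching would implicate dosing or assay noise. If counts are similar but the split holds, examine the bladders for scarring and local mCherry, since some urothelial cells express Piezo2, and consider cystometry.

Report all nine together for now, marked by sex. For the next cohort, interleave cages and sexes in the surgical order, include mCherry-only controls given CNO, and set an expression cutoff beforehand. If you use both sexes, plan to test the sex-by-treatment interaction.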